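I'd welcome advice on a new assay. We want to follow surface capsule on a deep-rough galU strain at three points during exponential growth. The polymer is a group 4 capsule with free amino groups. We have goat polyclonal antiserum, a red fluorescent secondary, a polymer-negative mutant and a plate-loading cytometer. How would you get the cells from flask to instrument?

Your target contains groups that a standard processing step reacts with, which tempts people to rule that step out unseen. But being reactive is different from becoming undetectable, especially when there is a lot of material. Protein chemists meet this with ubiquitin joined to cysteine. The bond is famously labile, yet with ample sample and no reducing agent, enough comes through boiling and digestion for mass spectrometry to find it.

In your case, the temptation is to keep formalin away from those amino groups by staining live. Polyclonal binding tolerates dilute formalin, though, and live cells of this kind can give low, fluctuating readings that you might mistake for changes during growth. The amino groups probably help you, by letting formaldehyde fasten loose capsule to the cell.

So fix before you wash or stain. Pellet each sample once, gently, and resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin. Leave out Tris, glycine and BSA, which consume fixative. Agitate overnight at room temperature, wash, and give each antibody an hour in the cold, washing after each. The evidence rests on one polymer, so start by staining a few cultures both live and fixed, and keep fixation if it gives a higher, steadier signal with your mutant still negative.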